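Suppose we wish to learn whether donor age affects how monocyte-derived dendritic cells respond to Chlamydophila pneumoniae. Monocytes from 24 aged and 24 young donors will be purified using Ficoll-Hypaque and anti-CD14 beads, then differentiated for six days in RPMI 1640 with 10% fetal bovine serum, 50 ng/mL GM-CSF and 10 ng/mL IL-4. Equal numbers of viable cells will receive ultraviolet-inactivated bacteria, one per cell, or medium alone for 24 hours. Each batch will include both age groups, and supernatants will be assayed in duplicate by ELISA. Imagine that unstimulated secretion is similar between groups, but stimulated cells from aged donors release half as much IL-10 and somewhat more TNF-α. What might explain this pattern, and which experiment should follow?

The likeliest explanation is that dendritic cells from aged donors induce IL-10 less effectively after sensing the bacteria, weakening a feedback brake on TNF-α. The next experiment should combine IL-10 add-back with IL-10 receptor blockade in both age groups.

IL-10 released by stimulated dendritic cells acts back on them through its receptor and STAT3 to restrain inflammatory cytokine production. Halving it could therefore allow a modest rise in TNF-α. Similar unstimulated secretion points to a difference in the induced response.

Could the aged cells simply survive or respond poorly in culture? A general loss of function would tend to lower both cytokines, yet TNF-α rises. Equal viable cell numbers and mixed-age batches also argue against a handling difference, and inactivated bacteria cannot differ in replication between groups.

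Repeat the stimulation with recombinant IL-10, titrated around the amount missing from aged cultures, and separately with a receptor-blocking antibody or its isotype control. Measure TNF-α at about 6 and 24 hours. If reduced IL-10 accounts for the excess, replacement should bring aged cells towards young levels, while blockade should raise TNF-α more in young cells and narrow the gap. If the gap persists with the receptor blocked, TNF-α production differs with age independently of IL-10. If added IL-10 suppresses aged cells poorly, their responsiveness is also impaired, which STAT3 phosphorylation would help to locate.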